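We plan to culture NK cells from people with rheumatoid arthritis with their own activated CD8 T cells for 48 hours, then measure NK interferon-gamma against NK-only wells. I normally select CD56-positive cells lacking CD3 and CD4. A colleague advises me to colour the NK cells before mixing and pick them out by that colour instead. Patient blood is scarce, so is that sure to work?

For telling NK cells from T cells, yes. A tracking dye separates them clearly, provided that the cells you label are pure. Whether it changes your interferon-gamma result is less certain, since the advice isn't based on comparing activation under the two gates.

Your colleague has good reason to suggest it. Among healthy-donor NK cells kept for three days with autologous, bead-activated CD4 T cells, some 5–40% stain for CD3 and many are dim for CD4. Your usual gate drops those cells while retaining nearly all of the NK-only control. That hasn't been established for patient cells, CD8 partners or 48 hours, so build a check into your first samples.

1. Measure NK purity, because residual T cells will become just as fluorescent.
2. Label the NK cells with 5 µM CFSE for 10 minutes at room temperature, and wash them.
3. Plate them alone and with the activated CD8 cells for 48 hours.
4. Disperse clumps and do your normal viability, surface and cytokine staining.
5. Select live, CFSE-positive singlets in all wells, with no exclusion of CD3-positive or CD4-dim events.
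6. Set suspected doublets aside. Bright CD4 won't flag a CD8 partner, so pay close attention to pulse width and to area against height.
7. Divide the number of these cells that your old gate rejects by their total, separately for each condition.
8. Read interferon-gamma through both gates.

Both analyses use the same tubes, so this costs no extra blood. If the rejected fraction clearly rises with T cells, your old gate is losing NK cells, although that won't reveal why they stain. In that case, use the dye for the whole project.

Start with the CFSE gate, and go back to your old one only if its losses stay low and the two readouts match in several patients.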